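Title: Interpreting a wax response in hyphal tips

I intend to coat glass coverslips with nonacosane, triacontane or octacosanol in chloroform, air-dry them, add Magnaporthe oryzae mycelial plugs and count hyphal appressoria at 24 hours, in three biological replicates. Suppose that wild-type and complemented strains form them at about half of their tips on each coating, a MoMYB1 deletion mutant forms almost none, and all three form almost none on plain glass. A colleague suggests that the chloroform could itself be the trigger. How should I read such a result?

Chloroform serves only to spread the wax. It boils at about 61°C, and a thin layer on a coverslip evaporates within minutes at room temperature. Nonacosane, triacontane and octacosanol are essentially nonvolatile, so they stay behind as a solid film. Chloroform does not react with glass under these conditions, and traces caught in such a thin coating continue to escape as it dries.

For your colleague's explanation to hold, an active amount would have to survive drying and then persist for the hours that hyphae need to grow out of the plug, contact the surface and differentiate. That is not realistic on an air-dried coverslip. Clean, reagent-grade solvent also leaves a negligible residue compared with the wax you deliberately deposit. A chloroform-only coverslip is easy to include if your colleague wants one, but I would expect it to look like plain glass.

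You should therefore read the result as a response to the wax coatings. The rise from almost no appressoria on glass to about half of the tips means that each of the three coatings induces hyphal appressorium formation. The mutant's failure to respond, together with restoration in the complemented strain, ties the defect to loss of MoMYB1. Report the percentage of tips with appressoria for each strain and surface, with the variation among the three replicates, and conclude that MoMYB1 is required for efficient hyphal appressorium formation on these waxes.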